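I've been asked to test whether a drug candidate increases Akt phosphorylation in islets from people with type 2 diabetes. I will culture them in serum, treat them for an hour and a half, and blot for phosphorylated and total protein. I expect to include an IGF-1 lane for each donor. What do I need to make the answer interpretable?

I can't assume that lane will rise. In cultured non-diabetic human islets, IGF-1 alone can leave phospho-Akt flat, while IGF-1 with MSDC-0160 lifts Thr308 and Ser473. The cause is unknown, labs disagree, and the rescue isn't established in diabetic donors, so I must check mine. I'll run vehicle, each agent and both, comparing phospho-Akt/total Akt within several donors individually. If IGF-1 works reproducibly, it stays. If nothing works, I'll test ligand and blot in responsive cells before judging the candidate. If only the pair works, I'll adopt it as my positive control.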